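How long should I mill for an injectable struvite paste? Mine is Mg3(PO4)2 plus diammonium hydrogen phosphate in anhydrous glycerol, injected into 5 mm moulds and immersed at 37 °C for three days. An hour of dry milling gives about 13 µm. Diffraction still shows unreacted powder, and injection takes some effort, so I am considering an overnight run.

Anhydrous glycerol means the setting water must come from outside. Fines apparently hamper its entry, even in small specimens, so milling everything can replace nearly all your struvite with the less hydrated dittmarite without improving conversion. Injection may get harder too.

Keep your 13 µm powder. For easier flow, replace about 25% with 3–4 µm material, milled in ethanol and dried. That sacrifices some struvite, so use less if handling permits. Evidence beyond one recipe is lacking, so compare plateau force and Rietveld phase fractions against your current paste at unchanged salt and glycerol contents.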